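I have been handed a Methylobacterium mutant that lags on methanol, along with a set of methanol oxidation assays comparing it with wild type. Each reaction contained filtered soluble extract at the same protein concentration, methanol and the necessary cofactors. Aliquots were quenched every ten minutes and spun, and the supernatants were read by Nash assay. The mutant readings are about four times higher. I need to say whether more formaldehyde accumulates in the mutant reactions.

My first question is whether the liquid we sampled represents the place I care about. With living cultures it might not. A lagging mutant can release several times more formaldehyde than wild type while its internal pool and viability stay normal. To claim buildup inside such cells, I would need Purpald readings from bead-beaten pellets, together with colony counts.

These reactions, though, contain filtered soluble extract. No cell envelope divides an inside from an outside, and the spin only removes precipitate. The supernatant samples the same solution the enzymes were working in, so the Nash readings answer the question.

I will go ahead with the ordinary analysis. I will subtract the no-methanol blanks, convert absorbance at 412 nm using standards in the same quenched buffer, and correct for dilution. After confirming that the readings fall within the linear range, I will plot concentration against time for independent extract preparations. If the difference holds across them, I will report that the mutant reactions accumulate more formaldehyde under these assay conditions.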